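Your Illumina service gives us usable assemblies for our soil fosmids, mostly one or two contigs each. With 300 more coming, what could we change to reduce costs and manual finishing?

Pooling is likely to save the most, since library preparation usually costs more than the reads.

- Grow and induce clones separately, then combine equal amounts in pools of about 24, with one library per pool. Keep known overlapping clones apart.
- Assign contigs using Sanger end reads, or row and column pools if those cost less.
- Remove host DNA with an ATP-dependent exonuclease, and aim for about 100-fold coverage.
- Automate host filtering and vector trimming, keeping the junctions to identify insert ends. Flag two-contig clones with four vector junctions, which suggest mixed clones or two inserts separated by vector copies, leaving no gap to close.
- Use nanopore reads with the vector retained for split assemblies instead of gap PCR, and finish only clones whose gaps affect genes of interest or their linkage. Report linkage as unknown for the rest.

Pilot one pool that includes previously assembled clones. If every insert must be complete, get a quote for barcoded nanopore sequencing of all 300.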